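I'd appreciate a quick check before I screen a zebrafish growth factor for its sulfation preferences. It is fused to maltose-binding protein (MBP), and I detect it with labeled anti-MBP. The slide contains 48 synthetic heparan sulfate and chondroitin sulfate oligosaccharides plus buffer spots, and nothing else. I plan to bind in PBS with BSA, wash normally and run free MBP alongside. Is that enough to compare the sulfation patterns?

Yes, go ahead with that plan. MBP produces misleading hits when a slide carries starch fragments or related α-glucans. On such slides even 10 mM maltose can leave it attached, and maltotriose is the better blocker. Your slide holds only glycosaminoglycans, so the tag's sugar pocket has no printed ligand and needs no competitor. Use your ordinary binding and wash buffers, and match the free MBP to the fusion in molarity and detection. Then compare sulfation patterns among the glycans whose replicates consistently exceed that control.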